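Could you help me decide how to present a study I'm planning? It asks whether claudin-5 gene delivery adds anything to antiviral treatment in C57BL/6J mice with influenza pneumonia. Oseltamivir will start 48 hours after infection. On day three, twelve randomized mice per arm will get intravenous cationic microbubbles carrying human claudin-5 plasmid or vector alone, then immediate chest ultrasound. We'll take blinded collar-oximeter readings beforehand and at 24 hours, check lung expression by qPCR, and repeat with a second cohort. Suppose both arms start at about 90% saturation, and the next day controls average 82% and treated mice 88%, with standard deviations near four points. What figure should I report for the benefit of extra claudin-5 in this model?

If this figure proved wrong despite clean controls, where would I look? qPCR confirms the transcript but can't show that human claudin-5 behaves normally in mouse junctions. The two proteins are highly conserved, though, and a mismatch would more plausibly weaken protection than create a six-point improvement. I see no reason to adjust for that.

I also wonder whether ultrasound and bubbles worsen oxygenation, with claudin-5 merely repairing the damage. Both arms receive the procedure, so that would be invisible. It would have to cost about six points a day later to erase the net benefit, whereas influenza progressing despite late oseltamivir readily explains the controls' decline. Vector remains the right comparator for the gene's contribution, although quantifying the whole procedure against oseltamivir alone would require that arm.

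With twelve mice per arm and standard deviations of four, the difference has a standard error of about 1.6 points.

I'd report a benefit of six percentage points in oxygen saturation at 24 hours, with a 95% confidence interval of roughly 2.6 to 9.4, versus vector delivery in oseltamivir-treated mice. I'd describe it as less deterioration, a two-point fall against an eight-point fall, and update it with a baseline-adjusted estimate from both cohorts.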